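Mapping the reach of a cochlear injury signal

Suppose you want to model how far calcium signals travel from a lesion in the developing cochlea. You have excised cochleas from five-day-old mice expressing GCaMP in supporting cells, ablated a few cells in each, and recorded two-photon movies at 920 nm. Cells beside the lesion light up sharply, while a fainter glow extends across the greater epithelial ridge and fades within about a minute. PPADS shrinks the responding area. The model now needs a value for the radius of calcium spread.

The usual approach is to measure out to the farthest brightening pixel, but this can overestimate the radius. Damaged cochlear epithelium can brighten without any indicator, presumably because ATP shrinks supporting cells and changes the tissue's optics. That signal also lasts about a minute and is reduced by PPADS, so neither property identifies calcium.

Before fitting the model, ablate indicator-negative littermates, matching age, cochlear turn, depth, laser power, detector gain and lesion size. Use several, because the signal is intermittent. Evidence for it is limited, and its size relative to GCaMP must be measured on your own microscope.

In both genotypes, subtract background from a quiet region, take F₀ from the 30 seconds before ablation, and plot ΔF = F − F₀ against distance from the lesion. Using ΔF/F₀ alone would exaggerate responses in dim tissue. Locate expressing cells by GFP immunostaining and compare their outlines with standard-deviation projections.

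Give the model the distance over which brightening follows those outlines and clearly exceeds the negative response. Sharply cellular signals will probably qualify, whereas the faint fringe may not.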